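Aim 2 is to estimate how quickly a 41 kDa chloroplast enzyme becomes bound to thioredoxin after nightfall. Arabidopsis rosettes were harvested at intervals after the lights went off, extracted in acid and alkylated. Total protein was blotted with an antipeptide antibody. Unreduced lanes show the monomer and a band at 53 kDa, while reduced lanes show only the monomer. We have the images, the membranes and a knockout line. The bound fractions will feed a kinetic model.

The usual calculation divides the upper band by the sum of both bands, which assumes that both contain the enzyme. However, the abundant Rubisco large subunit (RbcL) runs at 50–55 kDa and can give more nonspecific signal when reductant is omitted. Neither the clean reduced lanes nor thiol trapping excludes it, so we could end up modeling background.

We will therefore treat the upper band as suspected RbcL and settle its identity before fitting anything.

1. We will overlay the antibody signal on a total protein stain and compare the band with RbcL in position and shape.
2. We will run equal amounts of wild-type and knockout extract side by side, both unreduced. This is the deciding test, because evidence for the effect is limited and antibodies may differ.
3. We will check whether the monomer weakens wherever the upper band appears, as supporting evidence only.

If the band persists in the knockout, we will report it as off-target and calculate no bound fraction. Modeling will proceed only once the band is shown to contain the enzyme.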